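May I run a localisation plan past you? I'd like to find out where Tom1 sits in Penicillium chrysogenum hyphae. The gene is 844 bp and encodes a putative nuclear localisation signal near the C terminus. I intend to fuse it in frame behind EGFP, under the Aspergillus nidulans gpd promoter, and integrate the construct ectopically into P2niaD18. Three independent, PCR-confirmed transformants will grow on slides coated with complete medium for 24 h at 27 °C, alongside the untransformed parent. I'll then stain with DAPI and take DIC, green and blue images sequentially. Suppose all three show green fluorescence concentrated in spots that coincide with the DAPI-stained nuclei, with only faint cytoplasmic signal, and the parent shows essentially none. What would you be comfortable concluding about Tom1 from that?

Localisation by EGFP fusion relies on the tag folding in the host, having no strong destination of its own, and being distinguishable from background. Aerobic hyphae at 27 °C suit EGFP well, and the nearly dark parent, stained and imaged in the same way, excludes appreciable autofluorescence or DAPI signal in the green channel.

The main question is whether EGFP could produce the nuclear pattern itself. At about 27 kDa it passes through nuclear pores, and fungal nuclei can look somewhat brighter than cytoplasm crowded with vacuoles and other organelles that exclude it. To explain this result, however, the tag would have to concentrate strongly enough to leave the cytoplasm faint. Free EGFP has no nuclear localisation signal and normally fills the hyphal cytoplasm conspicuously, so neither the tag nor a cleaved EGFP fragment is a good explanation. A gene of 844 bp encodes at most roughly 30 kDa, giving a fusion of up to about 57 kDa. Slow passive entry is possible at that size, but accumulation still requires import or retention. Placing EGFP at the N terminus also leaves the putative C-terminal signal free.

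The method further assumes that expression from a foreign promoter preserves targeting. The strong gpd promoter could overload import or binding sites, but this would usually increase cytoplasmic signal rather than create sharp nuclear enrichment. Agreement among three independent transformants makes an insertion-site effect unlikely.

The reasonable conclusion is that EGFP–Tom1 is predominantly nuclear in vegetative hyphae under these conditions, and that Tom1 is very probably a nuclear protein. An EGFP-only strain would make a useful comparison image, but the reading does not hinge on it. Showing that the predicted signal is responsible would require mutating it, and localisation alone does not establish DNA binding or a particular nuclear function.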